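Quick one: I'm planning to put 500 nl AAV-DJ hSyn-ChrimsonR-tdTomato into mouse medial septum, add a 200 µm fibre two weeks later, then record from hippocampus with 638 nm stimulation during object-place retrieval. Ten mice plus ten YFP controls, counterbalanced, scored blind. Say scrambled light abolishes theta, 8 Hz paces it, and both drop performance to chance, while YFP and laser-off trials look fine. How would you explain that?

Let's follow the manipulation from the syringe to the score. The virus enters the septum, perhaps reaching the diagonal band, and hSyn permits expression in GABAergic, glutamatergic and cholinergic neurons, in proportions that depend on the capsid. Then we deliver light, some of which becomes heat or a visible cue. Those would also affect the YFP mice, which perform normally, so we can dismiss them.

The light absorbed by ChrimsonR becomes spikes, which leave by two main routes. Fast transmission, chiefly GABAergic input to hippocampal interneurons, sets theta timing. Acetylcholine acts more slowly and can suppress ripples and favour encoding over retrieval. Could that explain both deficits? We would need substantial cholinergic recruitment, with enough extra release to eliminate the preference by itself. Yet we stimulate during exploration, when acetylcholine is already high and ripples are scarce, and we leave consolidation untouched. Meanwhile, our recordings show that the fast route has taken over the rhythm. A cholinergic contribution is possible, but it is the less likely main cause. Staining for ChAT against tdTomato and checking ripples during stimulation at rest would tell us its size.

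Next, synaptic currents become a field potential, and something gets left behind. A strong 8 Hz peak tells us that currents are synchronised, but not that cells fire at useful moments. Natural theta continually adjusts its frequency and phase to movement and sampling, and our pacing overrides that. Finally, retrieval becomes an exploration ratio, so we confirm that stimulated mice still spend normal total time at the objects.

Our best explanation is that retrieval needs naturally timed septal activity, and theta power alone is insufficient. Scrambling removes the rhythm, while 8 Hz replaces it with one uncoupled from behaviour. Both therefore disrupt retrieval, and normal laser-off trials show that the effect is acute and reversible.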